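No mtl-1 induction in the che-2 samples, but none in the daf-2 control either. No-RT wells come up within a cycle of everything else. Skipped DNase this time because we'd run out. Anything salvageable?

The RNA is probably salvageable, but these Cts aren't. No-RT wells within a cycle mean that half or more of your signal is probably genomic DNA. With daf-2 also flat, you can't conclude anything about che-2.

Check the no-template wells and melt curves first. If water comes up equally early, replace the reagents for a matching peak, or suspect primer dimers for a lower one.

Otherwise, borrow DNase, treat the remaining RNA, clean it up and requantify. Check its integrity and use fresh RT reagents, since poor cDNA yield also narrows the gap. Test wild type and daf-2 first, looking for clear induction and no-RT wells at least five cycles later, ideally ten.

Without DNase, use exon junction primers, including for your references. If the RNA is degraded, re-extract.

If only che-2 stays flat, check whether DAF-16-repressed genes such as dod-24 fall, and whether that requires daf-16, since a sensory mutant can depend on DAF-16 without inducing mtl-1.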